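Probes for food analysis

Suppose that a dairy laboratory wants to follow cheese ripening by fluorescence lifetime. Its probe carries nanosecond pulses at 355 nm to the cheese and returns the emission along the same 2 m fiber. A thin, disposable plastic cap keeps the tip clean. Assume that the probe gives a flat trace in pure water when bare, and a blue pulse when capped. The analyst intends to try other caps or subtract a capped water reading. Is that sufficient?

The standard remedy is to replace the fluorescent part or subtract its signal. Subtraction has the drawback of leaving the background's photon noise behind, so replacement is preferable for faint samples, but both are sound here.

A different option exists when unwanted light arrives early. In one germanium-core double-clad fiber, excited through its cladding at 355 nm, the fiber's glow precedes the sample pulse and can be excluded by timing. The dairy's background, however, comes and goes with the cap. Cap and cheese both sit at the tip, so their signals share a round trip of about 20 ns. A gate would cut into both, and extra fiber would delay both equally.

The analyst should therefore fit a low-fluorescence cover, such as one with a fused-silica window, and repeat the water reading. If the plastic cap must stay, she should record it in water at the measurement power and gain, subtract that waveform from each cheese waveform, and calculate lifetimes from the difference with the usual instrument response correction.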